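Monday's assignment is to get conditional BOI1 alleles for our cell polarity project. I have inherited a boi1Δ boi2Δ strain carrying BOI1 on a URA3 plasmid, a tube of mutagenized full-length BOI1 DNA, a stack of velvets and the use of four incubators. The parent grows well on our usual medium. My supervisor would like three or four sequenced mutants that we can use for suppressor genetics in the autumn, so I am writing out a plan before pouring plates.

The standard screen compares 26°C with 37°C and goes hotter if nothing turns up, but that assumes defects only deepen with heat. Full-length boi1 mutants can fail at 35°C and grow quite well at 37°C, so I could throw away exactly what I want. The suspected reason is that PI(4,5)P2 rises at 37°C and helps a weakened PH domain hold the membrane. That is unproven, and the pattern is known in just one background, so I will run the whole range.

1. I will build the library on a centromeric LEU2 plasmid and remove the URA3 cover on 5-FOA at 26°C. Integration has not yielded these alleles, perhaps because plasmids express slightly more protein.
2. I will measure the actual shelf temperatures, replicate to 26°C, 33°C, 35°C and 37°C, and score after two days. Hits are rare, so I should plan for upwards of ten thousand colonies.
3. I will keep every colony that grows at 26°C and fails on any warmer plate. The 35°C plate decides, and growth at 37°C disqualifies nothing.
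4. I will spot serial dilutions beside the parent at all four temperatures and choose each allele's restrictive condition from its profile.
5. I will confirm rescue by wild-type BOI1, sequence, and rebuild the mutations on the same kind of plasmid. Changes tend to recur at two aromatic PH residues, so I can randomize those codons if I need more variety.
6. I will repeat the profile whenever the construct changes. A substitution that permits growth at 37°C in full-length Boi1 may not do so in the isolated PH domain.
7. I will select suppressors at the verified temperature beside an empty-vector control, since a shelf creeping upward could look like rescue. High-copy CDC42 or CDC24 is a candidate positive control. Rescue by MSS4 or RHO3 is partial and allele dependent, making them weaker benchmarks.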